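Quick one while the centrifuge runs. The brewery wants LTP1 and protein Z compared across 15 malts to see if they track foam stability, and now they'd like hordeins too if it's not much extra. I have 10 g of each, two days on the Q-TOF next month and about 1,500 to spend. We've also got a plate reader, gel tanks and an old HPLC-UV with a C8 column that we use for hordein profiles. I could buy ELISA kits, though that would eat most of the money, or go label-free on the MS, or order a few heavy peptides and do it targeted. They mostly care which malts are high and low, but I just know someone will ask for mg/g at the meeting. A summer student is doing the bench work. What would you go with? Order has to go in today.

I'd go targeted on the Q-TOF for LTP1 and protein Z, and run hordeins on your HPLC, which costs almost nothing extra.

1. Today, order six heavy peptides, two each for LTP1, Z4 and Z7, choosing published ones. Prefer those ending in arginine, since malting glycates lysines. Confirm price and delivery, and if money is tight, buy one quantified peptide per protein and the rest crude.
2. Have the student mill each malt and extract 100 mg in 1 mL of aqueous buffer, in triplicate, practising on a pooled sample first.
3. Denature, reduce and alkylate thoroughly, because LTP1 resists trypsin, then add the heavies and digest overnight.
4. Run the 45 digests in random order at about 30 minutes each, with a pooled QC every eight. That leaves time for setup and a calibration curve.
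5. Extract hordeins separately in 50% propanol with 1% DTT at 60 °C, and compare peak areas per gram.

This gives you a solid ranking and approximate mg/g for LTP1 and protein Z, which you should label as extractable protein. If the peptides can't arrive in time, go label-free, which will still rank these abundant proteins. ELISA is only worth it if the brewery wants routine testing.

Run a Bradford on the extracts too, since foam may simply track soluble protein.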